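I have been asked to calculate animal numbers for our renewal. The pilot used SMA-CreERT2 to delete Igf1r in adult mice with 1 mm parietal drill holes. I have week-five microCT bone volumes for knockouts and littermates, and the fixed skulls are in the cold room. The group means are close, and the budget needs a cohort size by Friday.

I need the right endpoint first. Roughly 60% of repair bone forms on the dural side, which this driver barely reaches. Halving the rest lowers new bone by only 20%, and old bone in the scan dilutes that further.

I'll have the skulls sectioned through the hole and trace new bone separately at the outer surface, leading edge and dural surface, averaging per mouse. Once injured reporters confirm targeting, I'll power the renewal on outer and edge areas, using their variances and the smallest loss worth detecting. Dural area will be my internal comparison.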